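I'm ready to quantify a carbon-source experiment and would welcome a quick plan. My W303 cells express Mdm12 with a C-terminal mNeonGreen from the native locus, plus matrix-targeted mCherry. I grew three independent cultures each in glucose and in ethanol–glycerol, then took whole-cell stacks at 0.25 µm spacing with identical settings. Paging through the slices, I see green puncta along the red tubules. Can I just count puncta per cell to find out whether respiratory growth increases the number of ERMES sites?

Count the puncta in three dimensions, using the same detection rules for both media. Your straightforward approach is right. Extra verification becomes necessary with C-terminally tagged Mmm1, which is anchored in the ER and forms foci away from mitochondria in about a quarter of cells. You tagged Mdm12 and can see it along the tubules, so your images are suitable as they are.

Outline the cells, treat buds consistently, and count a punctum only once when it spans neighbouring slices. Include those at the edge of the mCherry signal, because the complex lies on the organelle's surface. Compare a few automated counts with counts by eye, then calculate a mean for each culture and compare the media using cultures as replicates.

As a rough guide, expect five or six per cell in glucose and about nine in ethanol–glycerol. Note mitochondrial shape and punctum intensity too, since number alone does not measure the amount of tether. Report the result as ERMES foci per cell.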